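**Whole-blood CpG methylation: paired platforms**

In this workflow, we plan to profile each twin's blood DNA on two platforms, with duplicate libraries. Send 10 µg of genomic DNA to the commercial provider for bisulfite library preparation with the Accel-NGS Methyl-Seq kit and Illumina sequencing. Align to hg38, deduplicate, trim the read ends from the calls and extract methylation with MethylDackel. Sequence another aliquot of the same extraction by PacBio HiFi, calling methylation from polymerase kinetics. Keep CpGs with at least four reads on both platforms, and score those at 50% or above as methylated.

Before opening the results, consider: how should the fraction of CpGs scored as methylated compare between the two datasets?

Let's start with what each platform senses. Bisulfite sequencing reports cytosines that resist conversion, while HiFi infers methylation from polymerase timing. If a CpG had no methylation at all, could we still score it positive?

With failed conversion we could, but we would need at least half its reads to be wrong. Routine conversion is around 99% or better. At 1% failure and only four reads, two or more errors occur at roughly 0.06% of unmethylated sites. We would need a gross processing failure to shift the total appreciably, and apparent non-CpG methylation would reveal that. Bisulfite also reads hydroxymethylcytosine as methylated, but blood contains too little to matter here.

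What about noisier kinetic calls and our low coverage cutoff? These can flip sites near 50%, but most blood CpGs are either heavily methylated or nearly unmethylated. We are also comparing the same sites from the same extraction, which removes most of the difference in genomic coverage.

So we should expect similar methylated fractions, roughly 80 to 85% on both platforms and probably within a few percentage points of each other. Disagreements should cluster at intermediately methylated and thinly covered CpGs.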